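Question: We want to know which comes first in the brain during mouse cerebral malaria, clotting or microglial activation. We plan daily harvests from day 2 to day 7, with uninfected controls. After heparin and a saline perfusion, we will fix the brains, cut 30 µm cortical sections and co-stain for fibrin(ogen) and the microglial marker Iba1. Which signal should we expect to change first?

Best answer: You are racing two signals after a wash that may affect them unequally. Washing keeps whatever is firmly attached, so anything loose reads low. Microbiologists meet this when they rinse seedling roots: thick clumps of Bacillus shear off, and excellent colonisers give mediocre counts.

Your microglia sit in the tissue, beyond the reach of the flush. Your coagula sit in its path, and in this model the earliest ones move about and dissolve. They can be present on day 3, when perfused sections show little, probably because they wash out. I can't tell you the true order, but your design leans towards "microglia first", and you could wrongly dismiss clotting as a late consequence. Perfused controls won't warn you.

Time the clotting without perfusion or heparin. Give fluorescent fibrinogen intravenously 48 and 24 hours ahead, then take 15–45-minute two-photon recordings through thinned skull, counting moving and stationary aggregates separately.

If you only have histology, pilot unperfused brains at each time point, promptly halved and immersed in cold 4% paraformaldehyde for about 24 hours. Retained plasma will stain, so count discrete aggregates confirmed by fibrin-specific or platelet staining. Set thresholds on unperfused, uninfected brains with the same delay to fixation.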